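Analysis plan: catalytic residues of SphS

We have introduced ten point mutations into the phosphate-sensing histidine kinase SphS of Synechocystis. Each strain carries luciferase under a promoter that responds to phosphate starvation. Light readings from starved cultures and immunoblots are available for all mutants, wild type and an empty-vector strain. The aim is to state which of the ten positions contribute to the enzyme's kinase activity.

Mutants with normal luminescence will remain unclassified until their autophosphorylation is measured, because a fraction of normal kinase activity can produce full light output. Neither immunoblots nor additional cultures can reveal that loss.

We will label purified proteins with [γ-32P]ATP in at least three time courses within the linear range, including a phosphoacceptor histidine-to-alanine control. Relative activity is the mutant's slope of background-subtracted label per protein divided by the wild-type slope. Values confidently below a cutoff outside wild-type variation, provisionally 0.5, will mark a position as important, however bright its strain.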